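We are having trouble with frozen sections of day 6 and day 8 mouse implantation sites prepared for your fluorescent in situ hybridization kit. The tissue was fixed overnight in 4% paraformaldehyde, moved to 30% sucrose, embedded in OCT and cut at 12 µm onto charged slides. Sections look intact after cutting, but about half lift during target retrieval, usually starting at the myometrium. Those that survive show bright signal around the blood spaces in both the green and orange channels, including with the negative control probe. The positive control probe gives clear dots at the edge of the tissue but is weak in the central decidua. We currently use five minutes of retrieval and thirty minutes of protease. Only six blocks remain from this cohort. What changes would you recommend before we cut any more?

I would first improve adhesion with a bake and post-fix, then optimize protease on spare sections or a single block.

Use fresh Superfrost Plus slides and dry sections for one to two hours at minus 20°C. Wash off the OCT in PBS, bake for 30 minutes at 60°C, post-fix in cold 4% paraformaldehyde for 15 minutes, dehydrate through graded ethanol and air dry. Keep retrieval at five minutes, just below boiling, since bubbling lifts myometrium. If sections still lift, try 10 µm sections without retrieval.

The signal in both channels is most likely red cell autofluorescence, which an untreated, probe-free section will confirm. Put your key target in far red and consider a compatible quencher. If that section is dark and your detection uses HRP, repeat the assay with fresh peroxide block.

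The weak center probably reflects slow fixative penetration, although dense decidua can also be underdigested. Compare 15, 30 and 40 minutes of protease on adjacent sections with both control probes. Improvement at 15 minutes suggests underfixed, overdigested tissue, so extend the post-fix to an hour. Improvement at 40 indicates underdigestion. If neither helps, central RNA is probably degraded, so screen the other blocks and score only regions with good positive control signal.

For future cohorts, perfuse, separate the implantation sites and fix for 24 hours with rocking.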